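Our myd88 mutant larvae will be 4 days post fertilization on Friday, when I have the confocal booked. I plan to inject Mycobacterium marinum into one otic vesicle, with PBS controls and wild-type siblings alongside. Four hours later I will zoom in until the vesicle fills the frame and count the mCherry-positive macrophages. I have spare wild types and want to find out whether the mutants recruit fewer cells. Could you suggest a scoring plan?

Your counts will come from macrophages that crawl through the head toward the infected ear. In three-day larvae, enough enter the vesicle for an interior count to work. In four-day larvae, they enter less readily and accumulate nearby, so your tight frame would crop out responding cells and could mask a genotype difference.

If you can move everything to Thursday, count inside as planned. For Friday, zoom out and do the following.

First, inject the spare wild types with bacteria or PBS and graph macrophage density outward from the vesicle wall. Adopt the distance where infected density falls to the PBS level as your fixed margin.

Next, score each experimental larva for cells inside and cells in that margin, keeping both numbers and analyzing their sum. Subtract the matching genotype's PBS average from each infected average to remove background.

Support for this pattern is qualitative, and no margin has been validated. Check yours with a few movies spanning hours one to five, and see whether a slightly smaller or larger margin changes the answer.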